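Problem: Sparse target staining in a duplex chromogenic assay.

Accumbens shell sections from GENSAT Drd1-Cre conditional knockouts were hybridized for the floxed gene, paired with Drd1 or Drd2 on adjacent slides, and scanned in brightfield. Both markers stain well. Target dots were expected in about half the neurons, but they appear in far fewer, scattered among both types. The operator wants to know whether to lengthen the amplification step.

Possible cause: The loss may be real. This driver can remove a floxed transcript from most shell D2 neurons as well as D1 neurons. Increasing amplification until D2 cells look normal could simply raise background.

What to do:

1. Stain Cre-negative, conditional and germline-null sections in one run. Weak target staining in Cre-negative tissue points toward the assay or naturally low expression.
2. Set dot-count and intensity cutoffs on the Cre-negative and null slides, then score blind. With a one-dot cutoff, about a fifth of null cells can pass.
3. Check whether the probe extends into retained exons, and look for truncated transcripts by RT-PCR across the deletion.
4. Convert each cell type's positive fractions to retention: (conditional − null)/(Cre-negative − null).

Interpretation: Selective deletion gives nearly zero for D1 and nearly one for D2. If both are low, report loss in both and avoid assigning phenotypes to D1 cells alone. This behavior is known from mRNA for a single gene in one region, so let your own controls decide whether it applies.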